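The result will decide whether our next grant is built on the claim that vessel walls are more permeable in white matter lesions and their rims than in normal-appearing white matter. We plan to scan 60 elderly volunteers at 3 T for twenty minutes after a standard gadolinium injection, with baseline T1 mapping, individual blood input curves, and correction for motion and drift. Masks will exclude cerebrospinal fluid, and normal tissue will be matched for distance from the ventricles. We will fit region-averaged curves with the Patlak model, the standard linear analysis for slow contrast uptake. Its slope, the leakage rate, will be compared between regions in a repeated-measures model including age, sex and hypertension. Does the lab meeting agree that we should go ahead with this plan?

Very little gadolinium crosses into white matter in twenty minutes, so small artefacts could rival the signal. Drift and motion are corrected, however, and baseline T1 mapping accounts for the longer relaxation time of lesions. Contrast also reaches cerebrospinal fluid, but excluding it and matching distance from the ventricles should limit contamination. Averaging over regions in 60 people then deals reasonably with noise.

Delivery might worry us, because lesions are often poorly perfused. Yet plasma flow is around a tenth of a millilitre per millilitre of tissue each minute, hundreds of times the expected leakage, so even halving it would hardly limit uptake. Return of tracer to blood should also be modest while tissue concentrations remain well below those in plasma. Patlak suits these conditions.

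What enters the tissue, though, depends on both how permeable the walls are and how much wall there is. The slope approximates permeability multiplied by vessel surface area per unit of tissue, whereas our claim concerns permeability alone. Lesions tend to lose capillaries, and their rims may differ again in vessel number or calibre, though labs disagree on whether plasma volume is higher or lower in these regions. Walls that are 40% leakier with 30% less area give an essentially unchanged slope, while 20% more area mimics 20% leakier walls. Adjusting for age, sex and hypertension cannot remove a difference between regions of the same brain.

The Patlak intercept helps, because it estimates plasma volume. Dividing by it is not a full solution, since a cylinder's area is twice its volume divided by its radius, so we also need some measure of calibre.

We should not rest the grant on the slope comparison as planned. The ambiguity is certain, and the risk that it changes our conclusion is substantial. We should scan with vessel size imaging added, and combine that with plasma volume to estimate wall area, claiming greater permeability only if the regional difference survives this approximate correction. Otherwise, our findings will describe leakage per volume of tissue.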